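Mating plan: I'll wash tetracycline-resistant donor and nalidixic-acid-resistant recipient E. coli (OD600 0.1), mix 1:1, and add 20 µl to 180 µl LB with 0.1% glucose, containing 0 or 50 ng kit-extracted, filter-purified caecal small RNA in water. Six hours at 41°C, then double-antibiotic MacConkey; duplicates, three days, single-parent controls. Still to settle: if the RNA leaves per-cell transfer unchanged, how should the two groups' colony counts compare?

Your colony counts depend on parental growth as well as transfer, so I'd first ask whether the RNA could feed the cells. Fifty nanograms in 200 µl is 0.25 µg/ml, against roughly 15 mg/ml of tryptone and yeast extract plus 1 mg/ml of glucose. That is far too little to change the yield.

Kit carryover, such as guanidine or ethanol, could work the other way. However, a microlitre or two of properly washed eluate is diluted at least a hundredfold, leaving traces well below inhibitory levels. Just give the controls the same volume of water.

Mating on the selection plates could also add colonies, but nalidixic acid rapidly blocks transfer from sensitive donors, and any remaining background should be similar in both groups.

If per-cell transfer is unchanged, you should therefore see about the same number of double-resistant colonies with and without RNA, giving a ratio near one within ordinary mating and plating scatter. Your single-parent plates should be blank or nearly so. Plate several dilutions to get countable numbers, and count each parent on its single antibiotic so that you can confirm equal growth and report transconjugants per recipient.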